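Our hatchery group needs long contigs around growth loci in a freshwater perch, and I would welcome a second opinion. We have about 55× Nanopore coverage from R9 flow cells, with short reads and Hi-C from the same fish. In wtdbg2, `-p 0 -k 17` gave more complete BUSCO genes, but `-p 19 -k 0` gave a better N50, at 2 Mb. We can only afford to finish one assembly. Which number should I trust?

You may be able to improve on both numbers. Switching homopolymer compression on changes the seeds used to match reads, and can change both where contigs end and which genes survive. Picking either summary statistic ignores that.

Start with the per-gene BUSCO tables, produced with the same lineage and options. Treat duplicated genes as complete, and extract those found complete solely in the compressed run. Next, use a whole-genome alignment to see whether that run links separate contigs in the other, especially around your loci. These checks determine whether merging is worthwhile.

If either shows something to gain, give quickmerge the ordinary-seed assembly as query, starting at `-ml 10000 -l 2000000`. Expect some genes not to carry over. Accept the output only if it beats both similarly polished parents on gene recovery and contiguity without swelling in size or duplication. Experience with this recipe is narrow, so benchmark a Flye draft too.

Spend your finishing budget afterwards on Racon, Pilon and haplotig purging guided by your read depths. Finally, use short-read k-mers to expose lost or repeated sequence, and Hi-C contacts to catch wrong joins.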